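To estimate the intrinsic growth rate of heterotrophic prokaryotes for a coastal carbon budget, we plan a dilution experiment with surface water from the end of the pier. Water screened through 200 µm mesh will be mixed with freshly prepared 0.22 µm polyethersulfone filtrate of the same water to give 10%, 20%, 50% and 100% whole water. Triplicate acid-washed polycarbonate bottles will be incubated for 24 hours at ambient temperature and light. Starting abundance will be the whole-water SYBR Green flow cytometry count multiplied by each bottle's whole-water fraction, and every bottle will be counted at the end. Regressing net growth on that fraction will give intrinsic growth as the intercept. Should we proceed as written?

The intercept represents intrinsic growth if dilution reduces mortality proportionally, leaves growth unchanged, and gives the starting abundances you calculate. That last condition requires essentially cell-free filtrate. Yet coastal water contains very small prokaryotes, some of which pass 0.22 µm membranes, and preparing the filtrate freshly does not exclude them.

Suppose, for illustration, that the filtrate retains 5% of the original abundance. Your 10% bottle would start at 14.5% of the whole-water count, and you would record the difference as ln(1.45), or 0.37 per day, of growth. The error would be 0.18 at 20%, 0.05 at 50% and zero in whole water. Even with no growth or grazing, you would obtain a convincing negative slope and a positive intercept of about 0.3 per day, comparable to real coastal rates. Passage of just 1% would add about 0.09 per day in the most dilute bottles. Triplicates would all share this bias, and final counts alone could not separate it from growth.

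Other concerns are less decisive. Acid-washed polycarbonate and a 24-hour incubation are reasonable limits on contamination and confinement effects. Filtration can release organic substrates from damaged cells, but ordinary gentle filtration limits that. Cyanobacteria can be excluded by pigment fluorescence in your usual gating. Viruses do matter to the interpretation, because most pass the filter, so your series dilutes grazers while leaving much of the viral mortality in place.

I would not proceed with calculated starting abundances, since an unknown amount of filter passage could substantially inflate the rate entering your carbon budget. Count every bottle immediately after mixing and calculate net growth from its own initial and final counts, keeping whole-water fraction as the measure of grazing pressure. Then report the intercept as growth in the absence of grazing, still net of viral losses.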